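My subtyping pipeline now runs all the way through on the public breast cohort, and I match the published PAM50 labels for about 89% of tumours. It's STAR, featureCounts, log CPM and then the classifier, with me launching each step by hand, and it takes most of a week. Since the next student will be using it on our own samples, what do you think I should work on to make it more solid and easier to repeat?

I'd put the steps into a workflow manager, so that one command takes a sample sheet through to subtype calls. Agreement of 89% is about what you'd expect when the processing and centring differ from the original, so I wouldn't chase it. Just check that the mismatches are mostly borderline calls, such as luminal A versus B.

Snakemake is an easy way to wrap your existing commands, and it will run samples in parallel and resume after failures. If your lab uses Nextflow, nf-core/rnaseq followed by your classifier leaves less to maintain. Either way, keep the code in Git, pin software versions with conda or containers, and put the genome, annotation release and strandedness in a config file.

The main scientific risk is gene centring. PAM50 calls depend on the cohort's composition, so centring on your own samples can shift them if the set is small or has a different proportion of ER-positive tumours. Even large ER-balanced subsets flip a few calls between random draws, because some tumours are nearly tied between centroids. Use one for a first classification of a large, representative cohort. Then take each gene's mean log2 expression within each subtype across that whole cohort, and average those means equally, omitting Normal-like if scarce. Subtract this reference from the original log2 values, classify again, and check that about ten starting subsets give nearly identical calls. Save the reference for samples arriving one at a time, provided they share its library preparation, quantification and normalisation.

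Also make the pipeline stop if any of the 50 genes is missing, since older lists use CDCA1, KNTC2 and ORC6L for NUF2, NDC80 and ORC6.

Next, add a MultiQC report covering depth, mapping and read assignment, and output each tumour's centroid correlations alongside its clinical ER and HER2 status. That makes poor libraries, uncertain calls and swaps easier to spot. If it's still too slow, Salmon is much faster than STAR, though you should rebuild the reference and confirm that the calls hold.

Finally, save your current results as a benchmark, and make a small test dataset with expected outputs and fixed centring values. Ask a colleague to run it from a fresh copy using only your README. Wherever they get stuck is what to fix before the handover.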